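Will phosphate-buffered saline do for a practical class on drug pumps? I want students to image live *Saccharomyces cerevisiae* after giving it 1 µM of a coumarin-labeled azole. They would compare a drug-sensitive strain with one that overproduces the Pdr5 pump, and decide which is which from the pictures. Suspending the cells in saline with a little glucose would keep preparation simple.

Cell brightness depends on the loading medium as well as the pumps. At this dose, susceptible *Candida albicans* stays dark in PBS, even with glucose, but labels in YPAD rich medium. Uptake may need growing cells that are making ergosterol, or the liquid's composition may alter probe availability. Baker's yeast could give your students two dark slides, so rehearse first. Load both growing strains for two hours in PBS, PBS with 2% glucose, and YPAD, and image at identical settings beside unstained cells. Teach with whichever lights up the sensitive strain and distinguishes the two, choosing YPAD if it qualifies.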